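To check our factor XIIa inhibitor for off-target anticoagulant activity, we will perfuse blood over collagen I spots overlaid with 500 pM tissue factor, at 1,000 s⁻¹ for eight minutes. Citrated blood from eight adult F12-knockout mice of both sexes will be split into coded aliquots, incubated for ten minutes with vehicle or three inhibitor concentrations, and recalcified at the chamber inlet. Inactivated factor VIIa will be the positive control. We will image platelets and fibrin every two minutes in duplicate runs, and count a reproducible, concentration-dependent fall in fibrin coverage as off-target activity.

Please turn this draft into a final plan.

The knockout is a good choice, since any effect in blood lacking factor XII must be off-target. My main concern is whether each mouse can fill the design. Five conditions in duplicate make ten runs, or eighty minutes of perfusion, from a terminal bleed of perhaps 0.8 mL. You give no chamber dimensions, but a channel 3 mm wide and 50 µm deep draws 75 µL per minute at this shear, or 6 mL per mouse. Pooling would not close that gap, and shorter runs could end before much fibrin forms. A channel 200 µm wide at the same depth needs only about 0.4 mL in total, before dead volume.

Abundant tissue factor could also produce a falsely reassuring result. It may generate enough thrombin to make factor XIa, a plausible off-target for this inhibitor, nearly dispensable over eight minutes. Inactivated factor VIIa would still work, so the positive control would not expose the blind spot. I cannot predict surface activity from the coating concentration, but titrating it would consume blood you can hardly spare.

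Other worries carry less weight. Recalcifying at the inlet prevents clotting in the reservoir, contact activation in the tubing is largely irrelevant without factor XII, and imaging every two minutes should reveal a delay that final coverage would hide. Ten minutes is ample for an ordinary reversible inhibitor to equilibrate.

I would keep the eight mice, coded aliquots, controls and readout, with the mouse as the unit of analysis. Run them in channels of about 200 by 50 µm, confirming with buffer beforehand that ten runs, including tubing losses, need no more than 0.7 mL. Also test the three concentrations against purified factor XIa in a chromogenic assay, because unchanged fibrin coverage alone would only support a lack of activity against tissue-factor-driven clotting.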